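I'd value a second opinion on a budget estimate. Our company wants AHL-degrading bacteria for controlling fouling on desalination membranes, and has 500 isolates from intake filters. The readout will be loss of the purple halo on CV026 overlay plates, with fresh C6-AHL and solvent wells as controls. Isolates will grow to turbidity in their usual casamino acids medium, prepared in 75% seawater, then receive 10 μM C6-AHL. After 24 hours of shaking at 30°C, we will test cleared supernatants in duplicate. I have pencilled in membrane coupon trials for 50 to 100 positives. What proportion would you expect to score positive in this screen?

A budget of 50 to 100 positives assumes that 10 to 20% of isolates degrade AHL, which is plausible for real enzymatic activity. The plate, however, reports only whether enough intact C6-AHL remains to induce violacein. Supernatants could suppress the halo by inhibiting CV026, but antibacterial products should affect a minority of isolates and often leave visible clearing. Salt is a modest concern because a small sample diffuses into much more agar.

The larger question is whether the signal would survive 24 hours in a culture with no degrading enzyme. Bacteria using amino acids as their carbon source release ammonia, and diluted seawater has little buffering capacity. With no added buffer mentioned, these already turbid, shaken cultures could readily reach pH 8 to 9. There the lactone ring opens spontaneously within hours at 30°C, and CV026 does not respond to the product. Fresh AHL and solvent wells never experience those conditions, so both controls would look perfect. Acidifying the supernatants would not identify the cause either, since it recloses rings opened by alkali and by lactonases alike.

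As written, the screen is therefore likely to score well over half the isolates positive, possibly nearly all that grow well. The inflation is very probable, although its size depends on the pH reached, and the count would be a poor basis for coupon spending.

The better plan is to run the screen in medium buffered near pH 6.5, confirming the final pH, and to retest hits against AHL incubated for the same 24 hours in sterile medium at matching pH. The 50 to 100 coupon trials should stay provisional until that count is available.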